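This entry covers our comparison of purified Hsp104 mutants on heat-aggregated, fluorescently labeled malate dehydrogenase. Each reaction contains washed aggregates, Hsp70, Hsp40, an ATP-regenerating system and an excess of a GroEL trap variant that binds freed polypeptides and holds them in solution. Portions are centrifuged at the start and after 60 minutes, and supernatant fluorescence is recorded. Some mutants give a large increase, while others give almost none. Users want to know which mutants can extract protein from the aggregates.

These readings arise as Hsp104 pulls labeled chains out of the aggregates and the trap holds them in the supernatant. The signal therefore accumulates as extraction proceeds.

Soluble protein is harder to interpret when aggregates can take it back. In yeast with a weak prion variant, capture continues after translation stops, and enhanced release may only flatten the decline seen in controls. In our reactions, the excess trap prevents recapture, and washing has removed the initial soluble pool. Score activity by the ordinary increase over the starting value.

1. Dispense all reactions from one well-mixed aggregate stock, because aggregate size and amount affect extraction. Use equal concentrations of each Hsp104 protein.
2. Include wild-type Hsp104 and a reaction without Hsp104. The first shows that the reagents work, and the second measures background release.
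3. Save an uncentrifuged portion and dissolve it fully in denaturant. Read it against standards in the same buffer to find the total substrate available.
4. Stop the initial and final samples by depleting ATP, then centrifuge them identically. This keeps extraction from continuing during handling.
5. Convert supernatant fluorescence to amounts, and calculate the fraction extracted as (soluble at 60 minutes − soluble at the start) / total. Subtract the value without Hsp104 to isolate the enzyme's contribution.
6. Check representative supernatants by size-exclusion chromatography. The label should travel with the trap, since small aggregate fragments can escape pelleting and inflate the result.
7. Repeat with at least three independent preparations, and report each mutant's mean and uncertainty beside wild type. Use an earlier time point if reactions approach completion, because a plateau hides differences.

A reproducible increase above background identifies an active mutant. When wild type works and a mutant gives no increase, record that mutant as having no detectable extraction activity on this substrate.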